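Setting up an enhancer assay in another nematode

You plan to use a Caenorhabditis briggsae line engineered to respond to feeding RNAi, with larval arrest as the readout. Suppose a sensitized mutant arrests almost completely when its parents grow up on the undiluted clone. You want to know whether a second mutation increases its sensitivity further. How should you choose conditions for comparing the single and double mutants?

A quick pilot on the single mutant could label a useful condition too weak. In C. elegans lin-35, a 2:1 cel-1:vector mixture fed to adult mothers for 24 hours leaves about 5% arrest, yet roughly half of lin-35; hpl-2 animals arrest. Treat this as a risk to check in C. briggsae, without assuming that the ratio transfers.

Match cultures by OD600 and run the sensitive single mutant on 100%, 67% and 25% RNAi culture and vector alone. Use one feeding schedule, since changing dose and timing together hides which one matters.

If arrest is nearly complete at 100% but scarce at 67%, make any adjustments in fine steps between them. If both are high, dilute more widely or shorten exposure. If even 100% is weak with brief adult feeding, give parents that same food from L1. Restored arrest points to the schedule, while failure on both schedules calls for checking the clone and plates.

Once the single mutant is below saturation, test the double beside both singles, even if the baseline is close to zero.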